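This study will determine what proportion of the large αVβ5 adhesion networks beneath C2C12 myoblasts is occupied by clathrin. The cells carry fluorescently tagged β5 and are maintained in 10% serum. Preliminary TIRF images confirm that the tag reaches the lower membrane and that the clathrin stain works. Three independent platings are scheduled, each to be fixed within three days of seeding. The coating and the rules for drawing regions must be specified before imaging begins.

**Substrate.** Cultures will be grown on fibrillar collagen I, because the natural candidate, vitronectin, needs about ten days to produce large networks.

**Preparation.** Ice-cold rat-tail collagen I (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer will be combined 8:1:1 (final 26 mM bicarbonate, 20 mM HEPES, pH 7.4) and centrifuged (9,000 g, 3 minutes, 4 °C). Very thin films on cold coverslips will rest on ice for 5 minutes, polymerize for 30 minutes (37 °C, 5% CO₂) and stay wet until seeding. Fixation will follow at 48–72 hours.

**Outcome.** Networks will be segmented as interconnected regions positive for β5 and stonin1 and negative for vinculin. Only then will the clathrin channel be opened. Coverage will equal clathrin-positive area inside the mask divided by total mask area. Networks are mostly clathrin-free, so a clathrin-derived mask would shrink the denominator and inflate coverage.

**Checks.** Matrigel will be the negative control. Since evidence for collagen's faster action is only qualitative, a pilot will score the fraction of network-bearing cells on collagen and vitronectin at 24, 48 and 72 hours.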